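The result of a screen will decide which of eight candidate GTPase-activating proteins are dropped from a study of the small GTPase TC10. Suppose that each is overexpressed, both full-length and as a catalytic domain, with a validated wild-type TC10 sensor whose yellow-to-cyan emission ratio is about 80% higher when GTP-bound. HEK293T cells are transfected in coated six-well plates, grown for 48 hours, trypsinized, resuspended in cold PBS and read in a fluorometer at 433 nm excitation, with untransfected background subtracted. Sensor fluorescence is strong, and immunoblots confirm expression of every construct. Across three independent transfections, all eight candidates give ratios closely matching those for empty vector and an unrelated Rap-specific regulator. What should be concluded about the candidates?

Failed expression and weak signal are unlikely explanations, given the immunoblots, strong fluorescence and background subtraction. Autoinhibition could silence full-length proteins, but the isolated catalytic domains should largely escape it. Random noise is also unlikely to conceal a large effect when three independent transfections agree closely.

What remains is whether the ratio had room to fall. A GTPase-activating protein can lower the signal only by acting on sensor that is already GTP-bound. The 80% figure describes the difference between the two nucleotide states, without showing where the wild-type sensor sits in these cells. If the GDP-bound ratio is set to 1.0, a half-loaded sensor reads roughly 1.4, and complete inactivation lowers it by 29%. At 5% loading it reads about 1.04, and even a perfect enzyme lowers it by less than 4%.

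The handling makes such a compressed response plausible. Rho-family GTPase activity depends on adhesion and membrane traffic, while these cells are detached, removed from growth medium and chilled before reading. The sensor is reversible, so it reports its state in the cuvette rather than its history over 48 hours. If nucleotide loading declines during harvest while endogenous regulators continue to promote hydrolysis, control cells could approach the same low value as cells expressing an effective candidate. Empty vector and the Rap-specific regulator cannot expose this, because both are negative controls. Nothing in the screen shows that a real TC10 regulator would have changed the reading.

No candidate should be dropped on this result. All eight could be inactive, but there is a serious risk that the assay could not register inactivation, even though a low baseline is unproven as the cause. The screen should be repeated by imaging warm, adherent cells, with a known TC10-inactivating protein such as p50RhoGAP as a positive control. Only when that control clearly lowers the ratio will an unchanged reading justify removing a candidate.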